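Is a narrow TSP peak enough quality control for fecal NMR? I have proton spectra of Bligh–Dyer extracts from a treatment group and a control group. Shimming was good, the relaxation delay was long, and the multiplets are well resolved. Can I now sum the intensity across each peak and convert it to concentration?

No, because TSP linewidth says little about what lies underneath other peaks. Fecal extracts may have a broad pedestal at 1–5 ppm that differs between samples. Your sum equals the true area plus mean pedestal height times window width, which particularly exaggerates scarce metabolites and can create group differences.

Display everything together at equal scale. If the floor between peaks is flat and consistent, go ahead. Otherwise, the preferred cure is 3 kDa ultrafiltration at 14,000 × g and 4 °C for 30 minutes, after ten rinses to wash out glycerol.

If you can filter only a few aliquots per group, use them to tune a rolling-minimum subtraction. Replace each intensity with itself minus the lowest intensity within ±W, then deduct the average over the peak-free first sixteenth. Begin at 175 Hz. Too small a W eats peaks, and too large a W leaves pedestal. Apply whichever best matches the filtrates to everything, and discard the area around water before summing.

Validation is mostly visual, so seek the same effects at similar widths and in filtrates, and check important concentrations by standard addition.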